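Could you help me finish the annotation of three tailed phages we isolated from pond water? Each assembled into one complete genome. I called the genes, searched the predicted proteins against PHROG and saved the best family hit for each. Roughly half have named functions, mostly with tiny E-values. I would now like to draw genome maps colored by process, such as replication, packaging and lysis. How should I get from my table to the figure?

Check the named proteins before you color them. An E-value measures resemblance to a family, so a misnamed family produces a confident error in every genome carrying it.

1. Keep family assignments with probability of at least 80% and E-value at most 1e-4.
2. Flag normally single roles that appear twice in one genome.
3. Search every protein's profile against pdb70, including the named ones. Consider hits above 80% probability and below 1e-3, and check that they cover more than one small domain.
4. Ask which function suits the neighboring genes.
5. Rename a protein when structure and neighbors agree on an alternative, recording the old label, release and evidence. Mark unresolved cases uncertain, and keep labels that fit.

Watch for phrog_800, called "terminase small subunit" in the September 2021 release. In Kuttervirus it lies far from the usual terminase pair, sits among nucleotide metabolism genes and matches deoxynucleoside kinase structures. It belongs under nucleotide metabolism as a putative kinase, although that is a computational inference. For any such change, confirm that relatives share the arrangement and that another gene fills the vacated role.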